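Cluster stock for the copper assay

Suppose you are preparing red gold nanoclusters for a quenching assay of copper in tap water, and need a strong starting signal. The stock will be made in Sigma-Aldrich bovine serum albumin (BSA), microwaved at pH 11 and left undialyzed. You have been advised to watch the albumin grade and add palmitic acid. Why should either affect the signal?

Palmitic acid raises the quantum yield of these clusters in defatted BSA by about a quarter, but the mechanism is unsettled. Albumin binds fatty acids and is stabilized by them, which might make the clusters' surroundings stiffer or less polar. Alternatively, ethanol or palmitate's surfactant action could alter how many emitting clusters mature. The addition works either way.

1. Select defatted ≥98% BSA, which gives the highest yield once supplemented. Non-defatted ≥98% is our default without additives. Avoid non-defatted ≥96%, which yields roughly 30% less than that default through an unidentified component.
2. Using deoxygenated deionized water, vigorously mix 1 mL BSA (40 mg/mL) and 1 mL chloroauric acid (10 mM) for 90 seconds to distribute the gold.
3. Stir in 0.2 mL of 1 M sodium hydroxide for 90 seconds, because the reaction needs alkali.
4. Microwave at 150 W for 10 seconds to drive cluster formation, then rest for 20 minutes.
5. Immediately add 62 µL palmitic acid (15 mg/mL in ethanol) to supply six equivalents. Store at 4 °C, and build the copper calibration with this stock on day four.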